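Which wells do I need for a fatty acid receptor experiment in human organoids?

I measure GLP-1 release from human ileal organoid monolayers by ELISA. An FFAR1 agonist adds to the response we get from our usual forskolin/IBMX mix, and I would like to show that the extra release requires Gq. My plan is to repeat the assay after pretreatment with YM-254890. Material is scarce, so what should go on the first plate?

Best answer: Spend that plate on choosing a stimulus. In mouse GLUTag cells, YM itself lowers forskolin/IBMX-evoked release, even at 100 nM. If your organoids do likewise, an intact agonist boost could appear blocked. The evidence covers only that line and inhibitor, so check directly.

Leave out the agonist and test buffer, forskolin/IBMX, 300 nM phorbol 12-myristate 13-acetate (PMA) and 50 mM KCl, each with vehicle or YM. PMA is the leading candidate because it activates protein kinase C downstream of Gq and escapes suppression in GLUTag cells. KCl largely escapes too, but is less well characterized.

Choose a stimulus that YM spares and that still reveals your agonist's effect. Use the lowest YM dose that nearly abolishes the agonist's calcium signal, starting around 100 nM for 15–30 minutes.

Then calculate the boost as 100 × (stimulus with agonist / stimulus alone − 1), separately under vehicle and YM. A boost that shrinks across independent cultures, while raw stimulus-only release holds steady, supports a role for Gq.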